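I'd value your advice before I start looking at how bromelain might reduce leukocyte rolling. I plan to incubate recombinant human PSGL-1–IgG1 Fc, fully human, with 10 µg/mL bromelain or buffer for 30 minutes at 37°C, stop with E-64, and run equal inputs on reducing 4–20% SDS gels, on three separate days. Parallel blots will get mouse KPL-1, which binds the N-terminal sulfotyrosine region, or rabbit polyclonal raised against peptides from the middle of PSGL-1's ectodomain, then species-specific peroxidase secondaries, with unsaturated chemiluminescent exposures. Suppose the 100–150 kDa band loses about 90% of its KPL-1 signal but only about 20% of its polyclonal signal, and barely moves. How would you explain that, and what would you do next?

I start with where the epitopes sit. KPL-1 recognises a short stretch at the very N-terminus, while the polyclonal recognises the middle of the ectodomain. Removing a couple of dozen residues would eliminate the first and spare the second, at a cost of roughly 2–3 kDa. I would barely see that shift in a broad glycoprotein band at 100–150 kDa.

Could I be watching cleavage of the Fc instead? Neither primary is directed against it, and species-specific secondaries should bind human Fc weakly at most. Cross-reactivity would have to supply nearly all the KPL-1 signal to explain a 90% loss. Removing the Fc would also take roughly 25–30 kDa from each reduced chain, which should visibly move the band, so I can set that aside.

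I also wonder about general degradation or poor recovery, but either should reduce both signals similarly. They might account for the 20% polyclonal loss, which is also within ordinary blot variation, but not for the much larger KPL-1 loss. Continued digestion of unfolded protein in sample buffer is unlikely because E-64 irreversibly inhibits bromelain.

My reading is that bromelain clips PSGL-1 within or just downstream of the KPL-1 epitope and leaves most of the molecule intact. That tip carries the sulfotyrosines and O-glycan needed for high-affinity P-selectin binding, so its loss is a plausible route to reduced rolling. Next I would run a dose and time series, including bromelain pretreated with E-64, and map the cut by N-terminal sequencing or mass spectrometry. I would then test selectin binding, expecting P-selectin binding to fall sharply while E-selectin binding, which can use glycans further along the stalk, is relatively spared. Finally, I would check that treated neutrophils lose KPL-1 staining and roll less on P-selectin under flow.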